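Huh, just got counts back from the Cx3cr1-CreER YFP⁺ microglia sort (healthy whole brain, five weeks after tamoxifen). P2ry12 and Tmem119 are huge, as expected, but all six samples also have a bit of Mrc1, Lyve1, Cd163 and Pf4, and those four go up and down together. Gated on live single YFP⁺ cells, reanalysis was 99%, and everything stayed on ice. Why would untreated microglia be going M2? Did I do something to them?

It's very unlikely you did anything to them. Mrc1, Lyve1, Cd163 and Pf4 together mark border-associated macrophages from the meninges and perivascular spaces. They express Cx3cr1 and are long-lived, so they stay YFP⁺ at five weeks and pass your purity check. A slightly different share in each sample would make those genes move together.

To confirm, stain a prep for CD206 and look for a small YFP⁺ CD206-high population with low P2RY12. Next time, sort YFP⁺ CD11b⁺ CD45-low CD206-negative cells. Peeling off the meninges helps, but leaves the perivascular cells.

Your counts are still usable. Check that the signature is balanced across any groups you compare, and don't interpret it as M2 polarization.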